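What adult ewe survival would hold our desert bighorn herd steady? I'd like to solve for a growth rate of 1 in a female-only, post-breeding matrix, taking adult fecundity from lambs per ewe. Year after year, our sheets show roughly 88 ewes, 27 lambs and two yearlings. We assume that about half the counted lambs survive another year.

You should be seeing around 13 yearlings. Near-empty yearling columns are common in desert bighorn, most likely because both sexes get tallied as ewes. Your survival target would then come out too high.

Divide lambs by ewes plus all yearlings: 27/90 = 0.30. Halving gives 0.15 daughters per adult female. Give yearling females double, 0.30, to cover their male counterparts. This restores all 27 lambs provided the yearling sexes contribute equally and your model matches the survey's yearling share. A forecasting advantage hasn't been demonstrated, so watch subsequent abundance. Solve for survival using 0.15 and 0.30.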